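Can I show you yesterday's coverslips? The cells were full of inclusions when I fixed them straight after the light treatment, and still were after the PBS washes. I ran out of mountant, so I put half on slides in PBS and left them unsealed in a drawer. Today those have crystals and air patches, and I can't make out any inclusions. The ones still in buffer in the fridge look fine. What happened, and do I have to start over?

The unsealed slides dried out, leaving salt crystals and air that ruin the image and can damage cells. You don't need to start over, since the refrigerated half is fine.

1. Keep the good coverslips submerged, dark and at 4°C, with Parafilm around the plate. They should last a week or so.
2. Borrow mountant or use 80 to 90% glycerol in PBS, seal with nail polish and image soon. You can also image them in PBS in a glass-bottom dish.
3. If you need the dried ones, soak them in PBS for 15 to 30 minutes until they slide off without prying, then wash and remount.

Even if inclusions reappear, use only the refrigerated set for counts, because drying distorts cells. Repeat only conditions missing from that set.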